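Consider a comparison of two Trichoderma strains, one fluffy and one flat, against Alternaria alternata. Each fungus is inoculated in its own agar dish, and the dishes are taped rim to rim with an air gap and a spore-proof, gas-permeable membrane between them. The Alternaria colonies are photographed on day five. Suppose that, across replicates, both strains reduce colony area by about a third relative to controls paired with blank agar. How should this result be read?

The result can be read at face value. Matching areas become misleading when Trichoderma grows onto a pathogen's colony and the area it covers is taken as the amount of colonization. A strain with thicker aerial growth can then put more of itself into the same outline, and on some hosts Trichoderma can also enter along the agar. An overhead photograph measures neither, so such comparisons call for qPCR on the whole colony.

Here the fungi occupy separate dishes, and only gases pass between them. No Trichoderma lies on or under the Alternaria, however fluffy it becomes on its own side. The quantity of interest is the spread of the pathogen, which a photograph measures directly.

For each replicate, calculate percent inhibition as 100 × (C − T) / C, where C is the mean control area and T is the area of the exposed colony. Report each strain's mean, along with the difference between strains and its confidence interval. If that interval is narrow and includes zero, conclude that the two strains' volatiles inhibit Alternaria spread to a similar degree under these conditions.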